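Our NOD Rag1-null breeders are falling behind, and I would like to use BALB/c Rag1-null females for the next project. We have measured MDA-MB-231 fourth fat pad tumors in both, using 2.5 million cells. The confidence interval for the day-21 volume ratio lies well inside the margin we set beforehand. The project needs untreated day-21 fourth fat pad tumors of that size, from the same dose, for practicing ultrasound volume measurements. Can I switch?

Yes, go ahead with BALB/c. Matching growth becomes misleading when it is used to choose hosts for another implantation site, or to claim that background never matters, because a host effect can be visible at one site and hidden at another. Your project uses the site, dose and day you already measured, and size is the property you need. A flank comparison would therefore not change your decision.

Keep age and cell preparation the same, and record the ratio and its interval as your justification for substituting hosts in this fat pad protocol.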